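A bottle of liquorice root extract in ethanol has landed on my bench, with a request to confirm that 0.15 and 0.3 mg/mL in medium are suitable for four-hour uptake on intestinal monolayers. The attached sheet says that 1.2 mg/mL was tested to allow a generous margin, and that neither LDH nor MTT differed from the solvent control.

That margin may not exist. Ethanolic extracts can look benign where they precipitate, yet make cells leak at four to eight times less, even with normal MTT. I need LDH at the requested doses themselves. I will halve repeatedly from 1.2 to about 0.019 mg/mL, match the ethanol, and expose for four hours. Scaling vehicle to 0% and full lysis to 100%, I will approve only doses beneath the first above 10%. I will also centrifuge each mixture without cells, since a rising fraction of absorbance lost would reveal precipitation.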